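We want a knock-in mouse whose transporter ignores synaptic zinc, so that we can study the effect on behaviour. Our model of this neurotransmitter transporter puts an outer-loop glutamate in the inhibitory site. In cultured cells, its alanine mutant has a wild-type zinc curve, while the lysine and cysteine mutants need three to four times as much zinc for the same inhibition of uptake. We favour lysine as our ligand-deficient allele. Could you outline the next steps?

Hold the mouse order, because that glutamate may not be a ligand. Normal inhibition with alanine puts the model in doubt without disproving it. Long-range repulsion by lysine or a new cysteine contact could explain your shifts, and both mutants still respond to zinc.

Seek a zinc-bound structure, reconsider the loop and test alanine at the other candidates. Choose an allele that loses high-affinity inhibition while keeping normal surface expression and uptake. Labs report mixed outcomes with these assignments, so verify yours by titrating from submicromolar to millimolar zinc before breeding.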